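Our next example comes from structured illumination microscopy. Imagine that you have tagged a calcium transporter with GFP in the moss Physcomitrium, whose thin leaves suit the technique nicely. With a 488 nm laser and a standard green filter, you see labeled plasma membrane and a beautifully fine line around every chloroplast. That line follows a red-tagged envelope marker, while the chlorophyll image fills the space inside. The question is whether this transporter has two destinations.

The detail to notice is that the line was recorded through an ordinary green filter, right at a chloroplast's edge. Chloroplast autofluorescence can appear there, however distant chlorophyll's main peak may be. Better resolution simply sharpens it, and it will overlap an envelope marker just as GFP would.

So identify the emitter first. On a lifetime microscope, measure the green decay at the line, the plasma membrane and the chloroplast interior. The membrane supplies your GFP reference, typically two to three nanoseconds, and the interior supplies your background, which is usually shorter-lived. If you cannot measure lifetimes, unmix spectra using GFP and untagged moss chloroplasts as references. Treat a line without GFP's signature as autofluorescence, remembering that traces of protein could go undetected.

This artifact is not well quantified, so also photograph untagged moss at matching power, gain and display settings. If the line does prove to be GFP, your marker becomes useful for deciding which membrane holds it. Before that, you may claim only the plasma membrane.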